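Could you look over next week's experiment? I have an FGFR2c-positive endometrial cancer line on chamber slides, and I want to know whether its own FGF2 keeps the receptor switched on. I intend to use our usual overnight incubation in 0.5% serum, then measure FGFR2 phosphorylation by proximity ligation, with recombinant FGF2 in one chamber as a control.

Add slides that stay in 10% serum, and compare them with slides starved for 16 hours. In one line like yours, starvation suppresses both cellular FGF2 and basal phosphorylation, concealing a probable autocrine loop even though recombinant FGF2 still works. Results aren't uniform across labs, and some other cell types maintain FGF loops without serum, so see what yours do. In both media, stain unstimulated cells for FGF2 and count the ligation signal that 300 nM infigratinib removes within 30 minutes. If starving lowers that signal, pursue the loop in full serum.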